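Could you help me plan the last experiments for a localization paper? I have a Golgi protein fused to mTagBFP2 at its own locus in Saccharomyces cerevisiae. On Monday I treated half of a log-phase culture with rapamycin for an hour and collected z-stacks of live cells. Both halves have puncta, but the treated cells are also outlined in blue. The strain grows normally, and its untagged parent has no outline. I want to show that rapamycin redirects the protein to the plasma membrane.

Many mTagBFP2 fusions in budding yeast show a false plasma membrane signal that comes and goes between experiments. Monday's difference may therefore have nothing to do with rapamycin. Normal growth does not establish correct localization, and a dark parent only rules out autofluorescence. I would proceed as follows.

1. Make a GFP version at the same locus, with identical promoter, linker, terminus and copy number. This matters most, since it tests whether the outline depends on the fluorophore.
2. Run both versions in parallel with rapamycin and vehicle on three or more days.
3. Divide outlined cells by total cells in each sample. Keep the days separate, because pooling hides an intermittent signal.
4. Conclude that the protein moves only if GFP also gains an outline consistently after treatment. An outline confined to mTagBFP2 should be reported as a probable artifact.
5. Check the puncta independently against markers for the Golgi and other punctate organelles, as they may well remain usable.

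How rapamycin affects this artifact is unknown, so leave redirection out of the manuscript until you have the comparison.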